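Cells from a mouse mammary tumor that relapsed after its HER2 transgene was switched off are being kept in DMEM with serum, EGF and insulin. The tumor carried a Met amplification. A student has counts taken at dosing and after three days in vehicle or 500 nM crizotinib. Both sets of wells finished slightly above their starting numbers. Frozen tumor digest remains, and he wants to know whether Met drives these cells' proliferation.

The vehicle wells hardly grew, and their medium contains no added HGF. Amplification supplies extra receptors, but these may still need the ligand that stroma can provide in a tumor. Serum, EGF and insulin may not compensate.

Since final count = starting count × 2^doublings, a drug that halts division gives a treated-to-control ratio of 2^(−control doublings). With three control doublings, that is one eighth. With almost none, it approaches one, however well the drug works. Growth must therefore be restored before sensitivity can be judged.

He should thaw the digest directly into medium containing 250 ng/mL HGF, keeping a small culture without it. Waiting could let non-amplified cells take over, so he should also recheck Met copy number.

Next come three days with and without 500 nM crizotinib, each with and without HGF, alongside a non-amplified line. Within each HGF level, he compares log2(final count/starting count). An HGF-driven gain that crizotinib erases supports Met dependence, especially if phospho-Met follows suit.

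Findings on ligand dependence are sparse and mixed across laboratories, so this comparison must establish whether it applies here.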